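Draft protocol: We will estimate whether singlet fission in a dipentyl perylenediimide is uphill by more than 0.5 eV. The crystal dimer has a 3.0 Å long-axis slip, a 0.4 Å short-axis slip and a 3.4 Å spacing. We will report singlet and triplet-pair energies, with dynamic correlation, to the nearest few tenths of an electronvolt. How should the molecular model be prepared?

Comments: Uncorrected CASSCF energies would be a concern, but dynamic correlation is already specified.

The customary saving is to remove the chains, which here discards atoms lying against the neighbouring molecule. Such atoms can affect an interaction while scarcely shifting the states involved. At these slips, they can alter the fission coupling up to about twofold, probably through contact with the π core, so ranking couplings would require at least ethyl.

However, this protocol asks only for an energy gap. The coupling may well change without affecting that answer. Trimming shifts excitation energies by about 0.05 eV or less, comfortably inside your tolerance.

1. Extract the dimer, preserving its slips and spacing.
2. Replace each pentyl with hydrogen.
3. Compute the correlated energies, and subtract the singlet's from the triplet pair's.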